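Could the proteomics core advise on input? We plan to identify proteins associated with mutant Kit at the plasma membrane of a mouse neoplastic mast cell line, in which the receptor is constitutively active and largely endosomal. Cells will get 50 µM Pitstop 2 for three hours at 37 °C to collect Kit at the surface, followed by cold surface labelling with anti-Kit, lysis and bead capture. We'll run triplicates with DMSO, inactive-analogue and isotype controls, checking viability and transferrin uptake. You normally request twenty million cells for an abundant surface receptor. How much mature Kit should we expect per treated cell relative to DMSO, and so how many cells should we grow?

Blocking uptake changes how much Kit a cell contains as well as where it sits. Endocytosis feeds active Kit to lysosomes, so Pitstop 2 could preserve mature receptor while synthesis continues. However, Kit already in endosomes can still be degraded and will reach the surface only if it recycles. Receptor held at the surface is also exposed to proteases that shed its ectodomain, removing the epitope your capture needs.

Three hours at 50 µM adds further uncertainty. Clathrin also works at the Golgi and endosomes, and Pitstop 2 has effects beyond clathrin, so the supply of new mature Kit could fall. Cells could remain viable and show blocked transferrin uptake while losing Kit. The inactive analogue need not share those effects. Mature Kit could therefore end up above or below the DMSO level, and these facts do not support a numerical ratio.

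Cold labelling limits antibody-driven internalisation, and the isotype control addresses binding to mast cell Fc receptors. But labelling intact cells also means that only surface Kit counts as input. The DMSO cells, with largely endosomal receptor, may fall well short of the abundant surface protein assumed by our twenty million figure. Even a severalfold increase with treatment might not close that gap.

Before expanding the culture, run one small pilot through the exact treatment and capture, blotting lysate and captured Kit from equal numbers of treated and DMSO cells, with a Kit standard for quantification. The mature lysate band gives your ratio, and the captured amount sets the input. Use twenty million cells per sample if the weaker arm meets the core's usual bait yield, and otherwise scale all arms by the shortfall, so half the yield means forty million. If treatment fails to increase captured Kit, drop the three-hour exposure and scale up untreated cells instead.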